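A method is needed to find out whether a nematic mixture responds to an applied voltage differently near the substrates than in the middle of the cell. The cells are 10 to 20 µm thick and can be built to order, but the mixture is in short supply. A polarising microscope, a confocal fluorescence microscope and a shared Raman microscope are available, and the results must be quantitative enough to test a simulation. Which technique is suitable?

Use polarised confocal Raman depth profiling. It measures the orientation of the molecules themselves, needs no dye, and a cell takes only a few microlitres. The polarising microscope integrates through the thickness, so it cannot give the profile directly.

Build a 20 µm planar cell with antiparallel rubbing and an ITO-coated coverslip as the top plate, measuring the gap before filling. Use an oil immersion objective and a small pinhole, expecting roughly 2 µm depth resolution. With polariser and analyser along the rubbing direction, record the ring stretch near 1605 cm⁻¹, or the nitrile near 2225 cm⁻¹ if present, in 1 µm steps. Drive at 1 kHz from 0 to 10 V rms, and keep to a few milliwatts to avoid heating.

Switching changes the refractive index and distorts the focus, so raw off/on ratios can vary with depth even when reorientation does not. Normalise each spectrum to a polarisation-insensitive band of the liquid crystal, such as 625 cm⁻¹ in 5CB, and propagate its noise. Check first that your mixture's band stays constant as you rotate the polarisation on an aligned, untwisted cell. Without such a band, raw ratios cannot establish a depth difference. Repeat with the perpendicular polarisation and scan from both sides as checks. Blur the simulated signal with the measured depth response before comparing, since surface layers at high voltage will be too thin to resolve.

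Fluorescence confocal polarising microscopy is better if you need fast imaging or Raman time is scarce, provided you can dope an aliquot with about 0.01% of an aligning dye such as BTBP. Either way, measure retardation against voltage first, to choose voltages and check the simulation independently.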